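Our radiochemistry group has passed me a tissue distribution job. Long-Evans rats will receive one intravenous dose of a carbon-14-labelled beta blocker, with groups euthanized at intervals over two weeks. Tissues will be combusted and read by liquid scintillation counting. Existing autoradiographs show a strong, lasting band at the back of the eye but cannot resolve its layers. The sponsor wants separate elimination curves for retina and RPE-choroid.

That band is probably label bound to melanin. My counter can't tell which layer a count came from, so everything depends on the dissection. Unfixed retina keeps flecks of pigment, inflating its reading by a factor of 1 + f(R − 1), where f is the contaminating mass fraction and R is the RPE-choroid/retina ratio. As the retina clears, R climbs, and I could end up assigning the pigment's half-life to the retina.

I'll collect aqueous and vitreous before taking the eyes out, then give each globe an hour and a half in 2 mL of 10% neutral buffered formalin at room temperature. Once the front, lens and leftover vitreous are gone, the stiffened retina should lift from the quartered cup. I'll reject dirty pieces, peel the RPE-choroid, weigh both, and reserve material for histology.

I expect most label to stay put, but that expectation rests on limited oral-dosing experience. I'll count the spent fixative and compare intact posterior cups from fixed and fresh fellow eyes, both early and late. Neither check excludes migration between layers, which my report must say.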